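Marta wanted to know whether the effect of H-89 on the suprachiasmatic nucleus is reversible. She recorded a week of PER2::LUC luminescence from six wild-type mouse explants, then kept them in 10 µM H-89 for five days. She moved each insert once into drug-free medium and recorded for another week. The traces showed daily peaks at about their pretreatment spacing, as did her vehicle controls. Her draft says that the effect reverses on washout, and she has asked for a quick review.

A hasty report can mistake delayed recovery for lasting suppression. That risk arises in Bmal1-null explants, which usually stay arrhythmic after prolonged H-89 or MDL-12,330A until their medium has been changed a second time. Marta's explants are wild type, however, and such tissue resumes cycling straight after one change. Her single washout was the right procedure, and another is unnecessary. She should subtract baseline drift, tabulate peak-to-peak intervals before treatment and after washout, and report the effect as reversible in wild-type tissue, as she planned.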